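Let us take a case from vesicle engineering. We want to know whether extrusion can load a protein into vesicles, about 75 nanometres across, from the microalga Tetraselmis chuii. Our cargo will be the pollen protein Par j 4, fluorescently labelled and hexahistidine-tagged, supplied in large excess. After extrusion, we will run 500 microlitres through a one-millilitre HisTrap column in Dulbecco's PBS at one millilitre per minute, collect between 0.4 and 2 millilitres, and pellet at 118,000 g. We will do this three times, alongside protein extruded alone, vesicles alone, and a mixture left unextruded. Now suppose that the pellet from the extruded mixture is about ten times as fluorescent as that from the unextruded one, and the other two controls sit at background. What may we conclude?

Picture a Par j 4 molecule in the mixture. During extrusion, nearby membranes deform and may briefly open, letting it slip inside before they reseal. Once enclosed, it cannot readily cross the bilayer during the waits, and its tag is hidden from nickel. If it stays outside, it meets the resin for somewhat under a minute, normally enough for capture in PBS. Even if it escapes, it is far too small to pellet efficiently. Shear could aggregate it, but protein extruded alone stays at background, so that is an unlikely source of your signal.

The vesicle, meanwhile, passes between beads roughly hundreds of times its diameter and emerges around the void volume, within your collection window. It might stick through surface proteins that bind nickel, or lodge in the packing. Such losses would reduce the yield, but to create your result they would have to be about tenfold greater for unextruded vesicles. That is implausible for particles already only 75 nanometres across, and the fluorescent pellet shows that material gets through. Pelleting in isotonic buffer may cost some vesicles or cargo, but that would also tend to understate loading.

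The protein could instead end up stuck to the outside. Simple adsorption is covered by the unextruded mixture, however, and an exposed tag would tend to hold the protein, or its whole vesicle, on the column. Surface binding would therefore have to be both induced by extrusion and hidden from nickel. Some is possible, but it is unlikely to account for most of the increase from a small, soluble protein.

You may conclude that extrusion loads Par j 4 into these vesicles, giving about ten times the vesicle-associated signal of mixing alone, most probably through encapsulation. The ratio does not give loading efficiency or show that the protein remains folded. To claim a strictly luminal location, add a protease protection test with and without detergent, following the intact protein on a gel.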